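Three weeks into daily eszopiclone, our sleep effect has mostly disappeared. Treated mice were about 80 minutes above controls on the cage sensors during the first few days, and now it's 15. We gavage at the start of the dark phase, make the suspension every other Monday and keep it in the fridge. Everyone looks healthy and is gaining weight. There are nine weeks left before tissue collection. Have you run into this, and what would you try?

Tolerance is my best bet, since it occurs with daily Z-drug dosing in rodents, but rule out the suspension before changing the regimen. It can settle, cake or degrade over two weeks. A third possibility is that controls now sleep more because they are used to gavage.

Plot each group's hourly sleep across days. A steady decline in treated mice suggests tolerance, recovery with the second batch implicates the suspension, and rising control sleep points to habituation. Check the first three hours after dosing, because daily totals can hide a brief effect, and confirm that doses track current weights.

Then give spare, drug-naive mice fresh suspension, two-week-old suspension and vehicle in a crossover, using about six animals and three-day washouts. Give your study mice fresh drug too. If both preparations work in naive mice but fresh drug fails in yours, it's tolerance. If only fresh works, prepare it every day or two, protect it from light and avoid alkaline vehicles. Either way, stir while dosing.

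For tolerance, I wouldn't escalate, as the effect will probably fade again. If the study needs nine more weeks of extra sleep, pilot intermittent dosing or an orexin antagonist under a protocol amendment. Include EEG/EMG in a few pilot mice, since cage sensors can count sedated wakefulness as sleep, more with some drugs than others. If the study concerns eszopiclone exposure itself, carry on and report the effect on sensor-scored sleep as transient.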